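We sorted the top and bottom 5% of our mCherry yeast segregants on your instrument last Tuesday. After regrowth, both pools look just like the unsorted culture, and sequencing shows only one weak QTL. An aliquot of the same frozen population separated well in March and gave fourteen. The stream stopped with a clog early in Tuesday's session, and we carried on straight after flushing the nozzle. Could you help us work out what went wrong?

The clog most likely shifted the droplet breakoff, leaving the drop delay wrong after flushing. The sorter would then identify the right cells but collect neighbouring drops, giving nearly random pools.

- Please send us your session time and files so we can compare the stream settings before and after the clog. A shifted breakoff without recalibration would support this.
- We can also plot mCherry against time. A jump would suggest that disturbed alignment or flow made your gates unreliable.
- If both look normal, test any cells saved before regrowth for carryover of unsorted culture.

Deeper sequencing is unlikely to help, so plan on sorting another aliquot. We should first clean or replace the nozzle and recalibrate the delay, then rerun a small sample of each tail to confirm separation, repeating both checks after any clog.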